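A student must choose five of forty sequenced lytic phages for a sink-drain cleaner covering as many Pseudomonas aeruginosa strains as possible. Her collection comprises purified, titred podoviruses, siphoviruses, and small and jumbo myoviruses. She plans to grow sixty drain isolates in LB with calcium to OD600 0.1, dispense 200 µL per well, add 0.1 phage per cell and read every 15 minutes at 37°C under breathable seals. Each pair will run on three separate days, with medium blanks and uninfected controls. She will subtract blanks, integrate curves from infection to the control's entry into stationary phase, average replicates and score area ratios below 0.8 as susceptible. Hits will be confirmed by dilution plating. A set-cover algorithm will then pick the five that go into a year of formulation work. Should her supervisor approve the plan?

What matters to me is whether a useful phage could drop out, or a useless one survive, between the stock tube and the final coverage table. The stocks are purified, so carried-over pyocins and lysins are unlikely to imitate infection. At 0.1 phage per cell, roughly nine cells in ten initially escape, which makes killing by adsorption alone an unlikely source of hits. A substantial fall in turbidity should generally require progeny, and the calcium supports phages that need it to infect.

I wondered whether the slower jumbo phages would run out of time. They need several rounds of infection, while a culture starting at OD600 0.1 has only a few doublings left before her integration stops. Whether they go on to lyse a culture that old is beyond what I can deduce. Experimental results indicate that certain Pseudomonas jumbo phages do, lysing only after the control reaches stationary phase, although the evidence covers few phages. Her window would score them near 1, plating only hits would never revisit them, and set cover could drop some of her broadest candidates.

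Her supervisor should therefore approve the plan only with a fixed 24-hour window. She should set up the same 200 µL wells at 0.1 phage per cell and read every 15 minutes for the full period, including pairs that look inactive early. After subtracting blanks, she should divide each infected culture's area from 0 to 24 hours by that of its own strain's control. Regrowth is unlikely to hide a strong early killer, because many hours of suppression still remove much of the area. Next she should average the three days and call ratios below 0.8 susceptible, checking that this threshold lies outside the scatter among controls. She can then confirm hits and run set cover with the late lysers included.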